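You might think that if a food fermented with stool ends up with more acid than a water control, the bacteria made the difference. But the digested food can bring its own acid, even after dialysis, and we don't know why. An acid being consumed can look produced.

Or take the antibody used for DNA:RNA hybrids. It also sticks to double-stranded RNA, which can rise in the very mutants where you expect hybrids. In both examples, something extra joins the total, and it differs between the groups being compared.

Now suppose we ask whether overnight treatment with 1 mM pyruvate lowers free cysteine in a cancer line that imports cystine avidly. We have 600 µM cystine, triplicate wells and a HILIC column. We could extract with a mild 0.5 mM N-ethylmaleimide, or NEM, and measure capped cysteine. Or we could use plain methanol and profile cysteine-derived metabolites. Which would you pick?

Notice that our treatment creates another form of the thing we're counting. If the assay accepts both forms, it reads high just where we expect a fall. The food brought extra acid; pyruvate brings a reservoir of reversibly bound cysteine, called 2MTDC. NEM uses up the free molecules, the reservoir replaces them, and we could conclude that pyruvate did nothing.

So pick the second. Even mild NEM reports free plus bound, and no starting baseline will separate them. Scrape into plain 80% methanol and measure 1DC and 3GC. Cysteine forms these irreversibly with triose phosphates in the living cell, so they give a relative record of how much was free. Divide each by its labelled standard, check that pyruvate hasn't shifted the triose phosphates, and report fold changes against the untreated wells.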